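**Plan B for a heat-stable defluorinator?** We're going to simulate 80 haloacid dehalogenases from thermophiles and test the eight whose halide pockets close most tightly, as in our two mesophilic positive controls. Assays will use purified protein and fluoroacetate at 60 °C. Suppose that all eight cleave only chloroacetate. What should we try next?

**Best answer:** Look at how the eight earned their places: by resembling two successes in a single respect. A trait shared by so few may be incidental, and selecting harder for it gains nothing when other regions help to control the reaction. Eight misses could persuade you to abandon thermophiles with defluorinators still among the other 72.

Tight simulated pockets don't identify defluorinators in this family. Neither does the tree, and transplanting active-site residues isn't enough, because other positions, notably in the C-terminal tail, affect specificity.

Put all 72 back in contention. Add your eight negatives to published assayed homologs of both kinds, and train a random forest on the full-length alignment. It is a lightly tested method and your sequences may be unusual, so see whether it predicts clusters that it wasn't trained on. If so, test six varied high scorers and two lower ones. If not, and nearest-homolog labels do no better, take one from each of eight clusters.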